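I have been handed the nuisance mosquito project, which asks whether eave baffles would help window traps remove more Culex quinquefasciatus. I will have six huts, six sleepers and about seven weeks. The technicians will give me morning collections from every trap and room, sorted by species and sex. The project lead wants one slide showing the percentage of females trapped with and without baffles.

A quick slide could announce extra captures that never happened. If trap and room start with equal numbers and the room count halves, the percentage goes from 50 to about 67 while the trap holds exactly what it did before.

For female anophelines, baffles can lift the share by some 20 points without a detectably larger catch. That is known from double 3D-Screen traps at a single site in Tanzania, and labs do not all get the same result. Culicine catches may sometimes really rise, so I have to check what Culex does here.

First, I'll run three baffled and three open huts each night, rotating treatments and sleepers.

Second, I'll keep the trap count, room count and total beside the share for every hut-night. Each species gets its own table, because opposite responses could cancel in a pooled figure.

Third, and most important, I'll estimate the baffled-to-open ratio for each count, with its confidence interval. A negative binomial model with terms for treatment, hut, sleeper and date will do, and exponentiating the treatment coefficient gives the ratio. The trap ratio answers the lead's question.

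Fourth, I'll set the room ratio beside it to see which count moves the share. An emptier room wouldn't prove that baffles keep mosquitoes out. They might also steer a larger fraction of entrants into the trap, and separating those ideas takes entry and exit measurements.

Fifth, if I express anything as a percentage of the control huts' catch, I'll print those counts too, since altering the controls can shift that baseline.

The slide will say more capture if the trap interval is entirely above one, and less if entirely below. Otherwise it will say no demonstrated gain, adding "unresolved" if a useful gain still fits. I'll back baffles for removing more Culex only in the first case.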